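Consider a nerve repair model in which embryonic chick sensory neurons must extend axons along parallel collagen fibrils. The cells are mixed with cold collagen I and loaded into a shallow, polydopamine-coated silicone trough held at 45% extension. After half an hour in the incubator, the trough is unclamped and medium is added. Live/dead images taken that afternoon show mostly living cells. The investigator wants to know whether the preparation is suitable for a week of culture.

Unclamp the trough while the collagen is still partly liquid, after about five minutes at room temperature. Only then should it spend 30 minutes at 37 °C and receive medium. Short fibrils apparently turn in the fluid and guide later assembly, ending up perpendicular to the stretch. An extension of 30–40% is enough, but timing matters more than extension.

Unclamping after incubation compresses a finished network. This buckles fibrils and can kill most embedded neurons within three days, even rounded ones that stain as live at two hours. The afternoon images therefore cannot establish suitability, and these gels should be recast.

To set the hold, image labelled collagen and choose the earliest release that aligns well once short fibrils appear. Three minutes is usually too soon.

The evidence for delayed death is qualitative and limited to embryonic hippocampal neurons at 50% stretch. Check the chick cells directly at day 3 or later, using live/dead staining and a metabolic assay against an unstretched gel, and assess alignment separately.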